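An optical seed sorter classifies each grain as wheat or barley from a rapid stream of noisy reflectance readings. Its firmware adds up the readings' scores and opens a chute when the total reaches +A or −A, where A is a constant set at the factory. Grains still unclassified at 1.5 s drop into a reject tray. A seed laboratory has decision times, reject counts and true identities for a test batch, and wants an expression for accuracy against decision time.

Each record arises from a random walk that stops at a threshold or runs out of time. Practised people facing a similar window may relax their threshold as it closes, even without penalties, leaving few omissions and accuracy that falls to about chance for easy and hard stimuli alike. The human evidence is mixed and needs checking task by task. This sorter's A is constant, so ordinary truncation applies.

Treat the total as a diffusion starting at zero, with drift v towards the correct threshold and variance σ² per second. At any time t, the densities of correct and incorrect crossings satisfy

f₊(t|v) / f₋(t|v) = exp(2Av/σ²).

For a single drift, accuracy is therefore 1/[1 + exp(−2Av/σ²)], whatever the time. If drift varies among grains with density g(v), then

p(t) = ∫f₊(t|v)g(v)dv / ∫[f₊(t|v) + f₋(t|v)]g(v)dv.

Ambiguous grains tend to finish later, so accuracy declines and typically flattens above chance. Simply end the curve at 1.5 s. The probability of no crossing by then predicts the reject fraction, which you should compare with the tray count.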